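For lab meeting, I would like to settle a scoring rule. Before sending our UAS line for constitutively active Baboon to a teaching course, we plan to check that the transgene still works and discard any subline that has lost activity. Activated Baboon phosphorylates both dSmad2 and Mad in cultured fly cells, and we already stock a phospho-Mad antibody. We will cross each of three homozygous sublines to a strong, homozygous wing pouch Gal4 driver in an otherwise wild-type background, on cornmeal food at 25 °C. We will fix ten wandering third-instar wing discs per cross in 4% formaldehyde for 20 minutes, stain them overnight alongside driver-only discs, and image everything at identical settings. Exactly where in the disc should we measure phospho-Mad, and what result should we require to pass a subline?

The tempting rule is to require extra phospho-Mad in the lateral pouch, where the driver is active but endogenous Dpp signalling is low. The central stripes would be a poor choice because they are already bright. However, discarding stocks on that rule is safe only if a working transgene reliably raises lateral phospho-Mad.

Several possible failures can be dismissed. Both parents are homozygous, so every larva inherits driver and transgene. A strong driver at 25 °C should give ample expression, and the normal stripes in driver-only discs will show whether fixation and staining worked.

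The step from cultured cells to discs is harder to defend. Baboon's preferred substrate is dSmad2, which is present at normal levels in these larvae and can compete with Mad for the receptor. Phosphorylation of Mad in culture shows that the reaction is possible, without showing that it will be detectable in this tissue. Excess Baboon might also compete with Thickveins for the shared type II receptor Punt, lowering endogenous phospho-Mad. A fully active subline could therefore look like the control, or even dimmer, and all three could be discarded wrongly. More discs would not resolve this, and the design includes no known active line to expose the problem.

A positive result would be less ambiguous, although altered growth or folding could shift the Dpp pattern and mimic a local increase. Knocking down dSmad2 might unmask Mad phosphorylation, but that requires extra stock building merely to test a side activity.

The same crosses offer a simpler test. Activated Baboon alters wing growth and patterning, whereas a dead transgene should leave wings like those of driver-only flies.

The recommended rule is therefore to let no disc region or phospho-Mad threshold decide the matter. Siblings from each cross should be raised to adulthood, and a subline passed if it consistently gives abnormal wing size or pattern, or pupal lethality, absent from controls carrying one copy of the driver. Any apparent failure should be checked for phospho-dSmad2 by disc immunoblot before disposal. Active sublines are very likely to show a phenotype, and more likely than not to show little or no lateral phospho-Mad increase.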